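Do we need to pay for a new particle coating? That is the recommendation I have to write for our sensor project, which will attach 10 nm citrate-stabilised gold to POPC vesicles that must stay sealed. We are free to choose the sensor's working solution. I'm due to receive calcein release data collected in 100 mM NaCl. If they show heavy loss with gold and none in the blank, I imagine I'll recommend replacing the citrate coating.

The usual move is to subtract the blank and blame what remains on the particle, but that subtraction leaves in anything the particle and salt do jointly. For POPC and this gold, that is nearly the whole signal: gold with NaCl causes rapid leakage, while either alone causes almost none. I could end up commissioning new surface chemistry when a change of solution would do.

My recommendation therefore needs data with and without NaCl, and I'll request the following.

1. Trap 50 mM calcein in 3 mM citrate, pH 6.5, in a single POPC preparation.
2. Clear the external dye by gel filtration, eluting in 500 mM sucrose with 3 mM citrate.
3. Dilute portions to 250 μM lipid in sucrose medium and in saline, with both adjusted to the measured internal osmolarity.
4. In each medium, run three wells at the sensor's intended gold dose and three with no gold.
5. Track fluorescence at 494 nm excitation and 514 nm emission, then add 10% (v/v) Triton X-100 and obtain the maximum 30 minutes later.
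6. Calculate fractional loss as (gold wells − same-medium blank) / maximum, and label each value with its medium.

The saline number will still be real. It tells me what this gold does to our vesicles in that solution, and it would govern the decision if we needed to work in saline. We have no such requirement. Nor does dropping the salt mean giving up attachment, because small citrate-stabilised gold binds these membranes at low ionic strength.

I expect heavy loss in saline and negligible loss in sucrose. On that result, I'll recommend keeping the citrate coating and writing NaCl-free sucrose-citrate medium into the sensor specification.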